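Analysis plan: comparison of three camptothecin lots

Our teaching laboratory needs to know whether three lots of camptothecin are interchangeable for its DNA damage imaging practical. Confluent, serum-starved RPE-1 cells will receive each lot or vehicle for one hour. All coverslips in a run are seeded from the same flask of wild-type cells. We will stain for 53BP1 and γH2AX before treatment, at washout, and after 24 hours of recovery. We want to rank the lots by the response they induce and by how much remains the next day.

Count foci as usual and rank the lots on those counts.

Foci can give the wrong order when different genotypes are compared, because one mutant may lose both markers while its DNA remains broken and another may keep them. Such a comparison needs a physical break assay, such as neutral comets, on every line. Here, every coverslip comes from one wild-type culture and receives the same compound, so there is no genetic difference in how breaks are marked. The staining response is also exactly what the practical needs to reproduce.

1. Prepare each lot at the same nominal concentration, and match the solvent concentration in the vehicle controls.
2. Treat all coverslips together, wash them identically, and let them recover without serum. Fix treated and vehicle samples at each time point.
3. Stain each run as one batch. Code the slides and image them with fixed settings, checking that individual foci can be resolved at washout.
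4. Apply one counting threshold per marker throughout the run. Tally apoptotic-looking and uniformly stained nuclei separately.
5. For each marker, lot, and time, subtract the vehicle mean from the treated mean to obtain excess foci per nucleus.
6. Report the excess at washout, the excess at 24 hours, and the second divided by the first as the fraction of foci remaining.
7. Complete at least three independent runs. Compare lots within runs, using the run as the unit of replication, and give confidence intervals for the differences.
8. Order the lots at each time, leaving them tied where they cannot be distinguished. Accept them as interchangeable if the intervals fall within a tolerance chosen beforehand.

The report will call the overnight decline foci clearance, since that is what was measured. Choosing among these lots requires no comets or chromosome spreads.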